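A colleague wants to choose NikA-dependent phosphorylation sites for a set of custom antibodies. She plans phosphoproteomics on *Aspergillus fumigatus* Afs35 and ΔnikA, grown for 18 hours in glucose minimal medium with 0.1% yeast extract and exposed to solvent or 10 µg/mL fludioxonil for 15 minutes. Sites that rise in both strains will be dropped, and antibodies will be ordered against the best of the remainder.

This filter risks discarding SakA itself. At her dose, its phosphorylation visibly rises in ΔnikA, and its target genes are partly induced. At 0.1 and 1 µg/mL, those genes respond only in wild type. Mutant blots show no obvious rise there either, although their high baseline could mask a small one.

She should add both lower doses for both strains, verify wild-type activation with *catA*, and measure changes against each strain's solvent control. Hold the antibody order, and select sites that rise only in wild type at those lower doses.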